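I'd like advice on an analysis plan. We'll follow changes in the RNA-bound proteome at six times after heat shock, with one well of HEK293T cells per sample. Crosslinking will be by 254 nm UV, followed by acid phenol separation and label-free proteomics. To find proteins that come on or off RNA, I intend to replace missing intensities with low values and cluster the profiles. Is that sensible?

Filling in blanks that way gives them a biological meaning, in an assay that sees only the portion of each protein that was trapped. When trapping is sparse and samples are small, many signals hover at the detection limit, and chance decides which are recorded.

UV recovers relatively little protein, probably because it traps few of the molecules sitting on RNA. A steady binder could thus drop out at two time points, receive your low values, and land in a convincing "released by heat" cluster. You would overcount the proteins that switch.

The best repair comes at the bench. Treat each well with 0.1% formaldehyde in PBS for 10 minutes at room temperature, and stop with 125 mM glycine for 5 minutes. This yields much more protein than UV, still RNase-dependent and without histone H3 or actin, so it should leave fewer blanks. Confirm those properties in heated and unheated wells, including UV, uncrosslinked and no-RNase controls. Then cluster the well-measured formaldehyde profiles, and use larger UV preparations to test whether the most interesting changes involve direct contact.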